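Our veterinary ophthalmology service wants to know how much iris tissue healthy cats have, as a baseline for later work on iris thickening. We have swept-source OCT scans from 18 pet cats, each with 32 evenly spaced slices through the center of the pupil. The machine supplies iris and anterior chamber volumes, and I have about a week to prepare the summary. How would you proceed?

A baseline copied from the machine would probably be too low, making a carefully measured healthy iris look enlarged later. Automatic boundaries tend to miss the shadowed root and the tip resting on the lens, however good the scan. Human iris readings can fall short by 7-10%, while chamber readings barely suffer. That is no reliable guide to cats, so measure your own offset.

Choose several eyes spanning your range of size and pigmentation. In all their slices, redraw the iris out to the ciliary body junction, giving this the most care. Take in the pupil tip and the full posterior pigment layer, then reposition the angle apex and front of the lens. Ask another clinician to review the result.

For each of the 64 half-slices, multiply the outlined area by its centroid's distance from the scan axis. Add the products and multiply by π/32 to obtain the volume.

Subtract each machine reading from its redrawn value. If the differences are consistent, add their mean to the remaining eyes and mark those values as estimated. Otherwise, redraw them all.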